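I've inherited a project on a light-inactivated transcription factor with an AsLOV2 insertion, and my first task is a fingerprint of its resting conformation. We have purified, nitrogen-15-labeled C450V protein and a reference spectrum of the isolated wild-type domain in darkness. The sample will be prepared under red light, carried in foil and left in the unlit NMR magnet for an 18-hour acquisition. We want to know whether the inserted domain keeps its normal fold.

I'll use the C450V sample we have and acquire the spectrum as planned. The long run did make me think of the trouble with this mutant in cells. When blue light stays on for hours and a reporter accumulates, C450V can still switch tenfold or more, perhaps through flavin photoreduction. For that experiment I would start with Q513L.

My 18 hours, however, are spent inside a dark magnet, and the red preparation light doesn't excite the flavin. Nothing is driving a light response, so a different mutation would solve no problem here.

I'll match buffer and temperature to the reference, collect the proton-nitrogen correlation spectrum, and overlay the LOV peaks. I expect local shifts near residue 450 and the insertion junctions. Widespread peak loss or collapsed dispersion would make me look for misfolding or aggregation. Short spectra before and after will show whether the sample survived.

Reports on how faithfully these mutants behave are mixed, so the overlay with the dark wild-type domain is also my check on C450V itself.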